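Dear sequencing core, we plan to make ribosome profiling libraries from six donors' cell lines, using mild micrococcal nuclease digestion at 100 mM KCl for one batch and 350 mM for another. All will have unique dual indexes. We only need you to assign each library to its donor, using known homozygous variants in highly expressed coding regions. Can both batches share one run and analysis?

Index hopping is the obvious worry in a shared run, but your dual indexes let us discard those reads.

Your batches do differ in a bulk ingredient, and such ingredients can change how far an enzyme gets. Here, 3′UTR footprints tolerate salt but are easily digested, so their share can rise at 350 mM, probably through slower cutting. Labs report differing outcomes, and anyone comparing those shares should test it on split lysate.

That may well happen in your libraries, but it cannot change a donor assignment. Salt affects which fragments survive digestion, whereas you are asking which bases they carry. A homozygous variant reads the same in either buffer, and abundant coding transcripts will be well covered in both. Send the batches together, and we will use one run and our standard genotype matching.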